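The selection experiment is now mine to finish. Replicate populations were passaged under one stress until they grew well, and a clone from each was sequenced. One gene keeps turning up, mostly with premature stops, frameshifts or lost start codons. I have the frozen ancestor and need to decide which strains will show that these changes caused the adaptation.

A quick knockout result could wrongly clear this gene. Mutations that look destructive may leave some function, so a deletion can be sensitive where they give resistance, even while matching them on reporters and related stresses.

I will therefore recreate several exact changes individually at the ancestor's native locus, including an apparent null and any missense allele. I will compare these with the ancestor and evolved clones under the original stress and without it. A match to the evolved clone shows sufficiency. The deletion is only a comparator, and its failure cannot overturn that match.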